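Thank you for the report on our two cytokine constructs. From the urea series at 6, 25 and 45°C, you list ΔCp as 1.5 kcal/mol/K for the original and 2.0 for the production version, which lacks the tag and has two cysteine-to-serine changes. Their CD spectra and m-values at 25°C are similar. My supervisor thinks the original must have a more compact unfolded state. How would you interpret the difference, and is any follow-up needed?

I wouldn't interpret the difference yet, because it is probably within experimental error. Three temperatures exactly determine the three parameters of a stability curve, leaving no check on the fit. An uncertainty of 0.2 kcal/mol in each ΔG would give about ±0.4 kcal/mol/K in each ΔCp, so 1.5 and 2.0 would be indistinguishable.

The similar m-values also argue against your supervisor's idea. Both m and ΔCp track the surface exposed on unfolding, so compaction sufficient to cut ΔCp by a quarter should lower m noticeably. Native CD spectra say nothing about the unfolded state.

The explanations I'd consider, likeliest first, are these:

- Extrapolation error has changed the curvature. Refit the raw curves globally, with ΔCp first shared between constructs and then separate, and see whether separate values fit significantly better.
- One end temperature is biased, since about 0.65 kcal/mol there would explain the whole gap. Incomplete equilibration at 6°C inflates stability and lowers ΔCp, so compare unfolding and refolding samples and incubate until they agree. Less often, two-state behavior fails in the cold and apparent ΔG plateaus, which also lowers ΔCp and need not affect both constructs. At 45°C, check reversibility and look for dimers on a nonreducing gel.
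- The constructs really differ. This is more plausible if the two cysteines form a disulfide in the original, which would constrain the unfolded chain. An Ellman's assay under denaturing conditions will count the free thiols. Avoid adding reductant by default, since many cytokines have structural disulfides.

If you only need to show that the production version is comparably stable, do the refit, compare the urea midpoints and ΔG at 25°C, and report ΔCp as approximate.

If the mechanism matters, measure both side by side at six or seven temperatures in fresh urea, repeat the extremes, and include thermal melts or DSC if unfolding is reversible. Fit each without its coldest points first, and if they lie above that curve beyond error, leave them out and say so. Should the gap survive, test an untagged original to separate the tag from the mutations, then look for compaction directly by SAXS or diffusion NMR.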